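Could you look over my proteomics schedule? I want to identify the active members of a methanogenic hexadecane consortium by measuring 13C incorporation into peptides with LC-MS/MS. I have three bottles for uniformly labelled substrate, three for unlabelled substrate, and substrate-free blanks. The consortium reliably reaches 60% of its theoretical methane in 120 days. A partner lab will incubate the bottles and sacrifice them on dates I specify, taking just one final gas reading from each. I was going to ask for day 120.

Ask for the labelled bottles on days 126, 168 and 204, and the unlabelled ones on days 108, 120 and 138. Then decide which to compare from how much substrate they converted.

Your 120 days describes growth on ordinary hexadecane. On the uniformly labelled compound, methanogenic cultures can fall a month or two behind, even though normal carbon isotope effects amount to a few percent. That happens in the bottle, so it matters as much for peptides as for DNA. On day 120 you might collect little labelled protein and compare it with a much more advanced control.

Have your partners read a blank alongside each bottle. Divide the blank-corrected moles of methane by 12.25 times the moles of hexadecane added, and pair the labelled and unlabelled bottles that agree best near 60%. Treat any that have plateaued cautiously, since label spreads to cross-feeders.

You lose same-day triplicates, but are likelier to get a usable pair. The delay is poorly documented and these dates are judgements, which is why one labelled bottle comes out early. Your readings will guide the next run.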